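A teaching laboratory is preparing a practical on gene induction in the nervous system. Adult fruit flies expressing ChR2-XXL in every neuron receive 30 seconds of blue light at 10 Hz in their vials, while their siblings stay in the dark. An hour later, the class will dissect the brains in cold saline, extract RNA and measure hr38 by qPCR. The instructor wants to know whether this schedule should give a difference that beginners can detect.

Firing starts transcription, and by harvest the mRNA has reached F times its resting level. Each efficient PCR cycle doubles the product, so the stimulated sample crosses threshold n cycles earlier, where 2^n = F. Thus n = log2(F), and a harvest time is adequate when n comfortably exceeds replicate scatter.

The value of F at one hour depends on the stimulus. Isolated fly brains bathed in high KCl respond slowly, giving little more than one cycle for hr38, which is why they need about 90 minutes. This class stimulates living flies with light, so that delay does not apply. Expect induction of several tens of fold or more at one hour, or roughly six cycles.

The instructor should therefore keep the 60-minute harvest. Students should collect lit and dark flies together, lyse the brains promptly, and subtract the reference gene Ct from the hr38 Ct for each replicate. The dark mean minus the lit mean gives n, and 2^n gives the induction.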